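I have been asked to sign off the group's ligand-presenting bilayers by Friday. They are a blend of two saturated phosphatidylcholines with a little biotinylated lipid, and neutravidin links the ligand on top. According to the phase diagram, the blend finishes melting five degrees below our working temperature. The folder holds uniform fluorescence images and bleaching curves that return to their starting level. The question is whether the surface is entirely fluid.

Five degrees is a thin margin, and that diagram was drawn for lipid alone. Bound neutravidin can apparently produce gel islands below optical resolution. Anchors would simply detour around them, so nothing in this folder excludes them.

My first booking must therefore be the atomic force microscope. I will scan 3 µm fields at working temperature, add our normal neutravidin loading in the liquid cell, and scan again an hour later. Stopping at the bare bilayer would leave out the very ingredient I need to test.

Next I need a fully fluid reference and neighbouring blends, matched for support, anchors, loading and temperature. Brief, uniform circular bleaches will give me D = 0.224w²/t from radius and half-time. Even a modest, repeatable shortfall from the fluid plateau would suggest obstacles.

Topography cannot prove that an island is gel, so I will look for protein clusters on the coated reference and try a warming and cooling cycle. If the islands behave like gel, I will recommend a blend comfortably within the plateau.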